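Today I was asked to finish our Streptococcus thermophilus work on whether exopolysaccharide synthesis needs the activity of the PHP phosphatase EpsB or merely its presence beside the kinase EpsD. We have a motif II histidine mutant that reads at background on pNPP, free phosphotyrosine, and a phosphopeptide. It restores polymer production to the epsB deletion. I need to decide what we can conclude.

These results could arise because EpsB is a scaffold, or because the mutant still dephosphorylates EpsD. Protein contacts might prop up a weakened active site, or a slow enzyme might simply have enough time. Three artificial substrates can all miss that. Evidence for such mismatches is limited, but EpsD itself will tell me.

I will make the motif III arginine-to-alanine mutant, which is likelier to be dead, and purify phosphorylated EpsD. Each reaction gets 5 µg of kinase and 5 µg of phosphatase in 50 µl, at pH 8 with 1 mM manganese chloride, for two hours at 37°C. Both mutants will run beside wild-type, EDTA, and enzyme-free controls.

From immunoblots I will calculate phosphotyrosine over total EpsD, normalized to the enzyme-free lane. Only a mutant that stays near one, while wild type drops, can answer our question in cells. If that mutant is folded and normally abundant but cannot rescue, catalysis is probably needed. Rescue with hyperphosphorylated EpsD would favor a noncatalytic role. For now, I can only call the histidine dispensable.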